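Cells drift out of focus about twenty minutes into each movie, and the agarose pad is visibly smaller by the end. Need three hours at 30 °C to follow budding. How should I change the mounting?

The pad is drying out, so seal it. Cast 1.5 to 2% agarose in synthetic complete medium with 2% glucose, about 1 mm thick, inside a silicone spacer. Add 1 µl of dilute cells, let the liquid absorb, apply the coverslip and seal every edge with VALAP (equal weights of Vaseline, lanolin and paraffin). Leave an air pocket beside the pad, and avoid nail polish, which can harm cells.

Warm the stage and objective to 30 °C for an hour, let the slide settle for 15 minutes, and use autofocus if available. Any drift with a pad that stays full size is probably thermal.

If bubbles form or budding slows, switch to a covered glass-bottom dish coated with 1 mg/ml concanavalin A, holding 2 ml of medium.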